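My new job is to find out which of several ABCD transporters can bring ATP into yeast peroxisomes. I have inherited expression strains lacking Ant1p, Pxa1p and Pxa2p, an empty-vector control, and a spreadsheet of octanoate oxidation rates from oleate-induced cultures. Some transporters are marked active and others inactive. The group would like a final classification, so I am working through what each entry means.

These rates arise when ATP enters peroxisomes and allows octanoate to be activated. But oleate-grown cells also make oleoyl-CoA, which apparently competes with ATP at ABCD2 and ABCD3, even after washing. "Inactive" could therefore mean masked. I will regrow everything on 2% ethanol without oleate or Tween 80, which leaves enough β-oxidation capacity, and measure again against matching empty vector. The competition is only inferred, so I will add each transporter's preferred fatty acid to parallel cultures and see whether its advantage narrows.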